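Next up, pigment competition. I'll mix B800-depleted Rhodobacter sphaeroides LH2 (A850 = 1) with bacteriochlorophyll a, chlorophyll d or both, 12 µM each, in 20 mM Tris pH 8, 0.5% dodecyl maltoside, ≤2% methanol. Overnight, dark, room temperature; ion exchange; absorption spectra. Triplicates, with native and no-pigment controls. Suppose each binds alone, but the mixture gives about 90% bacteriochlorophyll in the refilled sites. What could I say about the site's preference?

An A850 of 1 corresponds to roughly 3 µM of B800 sites, so each pigment is in about fourfold excess and neither will run out. Slow delivery from micelles could leave sites unfilled, but B800 reconstitution in detergent generally takes minutes to hours, making overnight incubation generous. Your single-pigment samples show that both pigments can reach the site, and in the mixture they compete for the same protein for the same time. Unless chlorophyll d alone fills only a small fraction of the sites, unfinished loading won't explain a ninefold bias.

Finished loading needn't mean equilibrium, though. If bound pigment leaves slowly, the ratio partly reflects which pigment enters first, and it also includes how readily each leaves the micelles. That is still selectivity, but it limits converting the result into a binding energy. If you want that number, load with each pigment, challenge with the other, and see whether the compositions converge.

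Chlorophyll d might also be lost preferentially on the column. To turn an even mixture into 90:10, about eight-ninths of it would have to come off. You would see that as poor occupancy with chlorophyll d alone and nearly half-empty sites in the mixture, so your existing spectra cover it. Its red band is well separated from B800, making occupancy straightforward to estimate once you allow for extinction coefficients and subtract the no-pigment control.

You could say that the B800 site accepts either pigment but prefers its native bacteriochlorophyll a over chlorophyll d, by roughly tenfold under these reconstitution conditions. Allowing for depletion of free pigment only moves the figure from nine to about eleven. Report it as competitive selectivity, since you haven't measured a ratio of dissociation constants.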